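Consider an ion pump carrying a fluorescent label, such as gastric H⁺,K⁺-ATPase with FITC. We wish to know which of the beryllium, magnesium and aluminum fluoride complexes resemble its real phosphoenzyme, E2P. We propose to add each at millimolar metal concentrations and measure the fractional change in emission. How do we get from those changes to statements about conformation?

Write the measured ratio as F/F₀ = C × D, where C is the effect of conformation and D is any other effect of the reagent on brightness. Reading traces directly assumes that D = 1.

For the FITC-labeled gastric pump, E2P and beryllium fluoride give ratios near 1.08, and magnesium fluoride gives about 0.92. With 1 mM AlCl₃ and 4 mM NaF, the ratio is far lower. I think this comes from D, through chemistry at the dye itself, but one ratio cannot separate two factors. Neither can confirming inhibition, which remains near normal.

To look for D, remove the conformational response by treating denatured labeled membranes and free dye at the native sample's pH. Both must stay constant. To support C, require the native signal to match inhibition of p-nitrophenyl phosphate hydrolysis in dose and timing. Apply these tests with any other pump, dye or aluminum level.

For our gastric example, we compare only the beryllium and magnesium fluorides with E2P, and assign the aluminum state to structural work or radiolabeled antagonist binding.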